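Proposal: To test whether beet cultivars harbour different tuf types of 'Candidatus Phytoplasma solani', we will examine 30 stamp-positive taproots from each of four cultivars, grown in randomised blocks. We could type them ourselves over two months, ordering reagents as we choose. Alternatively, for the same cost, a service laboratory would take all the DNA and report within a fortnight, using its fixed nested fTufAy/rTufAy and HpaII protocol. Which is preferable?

Review: The second route commits all the material to one classification procedure, with no way back. Wherever a procedure skips some true positives or gives two classes one name, its report has gaps and errors that statistics cannot repair.

In this trial, each cultivar could be left with about seventeen typed roots. Moreover, a cultivar full of tuf-d would look identical to one full of tuf-b, so you might report no difference where a large one exists.

Do the work yourselves. The standard nested reaction can fail in nearly half of stamp-positive beet taproots, for no established reason, and you need the freedom to switch primers. Run it first, then reamplify the original DNA of any weak or negative sample with fusAF1/tufBR1 and semi-nested fusAF2/tufBR1. Coverage should rise above ninety percent, though that may vary by region. Set up HpaII at 37°C and TaiI at 65°C as separate digests for every product, and compare them with primer-matched references so that tuf-d is counted in its own right.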